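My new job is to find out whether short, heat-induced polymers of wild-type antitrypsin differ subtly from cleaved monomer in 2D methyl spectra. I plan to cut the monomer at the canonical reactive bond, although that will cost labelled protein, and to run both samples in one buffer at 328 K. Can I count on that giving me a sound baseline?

Yes, for these polymers I can. Antitrypsin cut at P1–P1′ by chymotrypsin superimposes on them almost exactly. Glu-C would spare my protein, but its P5–P4 cut displaces peaks around the base of sheet A, and I could easily misread those as an interface. What I can't predict well is how much will end up as covalent complex, though enough survives for a 2D spectrum. I'll set up a generous overnight digest at 37 °C, with one mole of chymotrypsin per 1.5 of antitrypsin, then quench it and recover the monomer by anion exchange.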